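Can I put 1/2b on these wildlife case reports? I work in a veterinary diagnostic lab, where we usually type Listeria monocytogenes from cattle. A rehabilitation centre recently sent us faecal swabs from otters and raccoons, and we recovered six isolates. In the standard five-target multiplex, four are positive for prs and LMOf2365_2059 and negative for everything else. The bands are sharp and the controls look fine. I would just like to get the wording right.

Your four isolates have LMOf2365_2059 as their only marker besides prs, and that profile is ambiguous, particularly in unfamiliar wildlife strains. Besides 1/2b, 3b and 7, it fits 4b strains of ST782, which lack LMOf2365_1900, and some 1/2a strains that have gained LMOf2365_2059 and dropped lmo0737. Both occur in surface water. Rerunning the assay will return the same bands whichever you have. Send the cultures for complete O and H serotyping, or sequence them and see which serotyped references they cluster with. Until then, write "PCR profile IIb, serotype unconfirmed."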